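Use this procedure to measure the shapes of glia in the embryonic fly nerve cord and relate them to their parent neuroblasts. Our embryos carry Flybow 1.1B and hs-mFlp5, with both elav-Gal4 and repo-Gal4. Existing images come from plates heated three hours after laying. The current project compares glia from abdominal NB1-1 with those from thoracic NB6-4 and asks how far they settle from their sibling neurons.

NB6-4 delaminates later than NB1-1, so a three-hour shock is unlikely to supply enough of both. Recombination apparently follows delamination, and although repo-Gal4 brightens glia, it cannot change when they switch color.

1. Prepare two cohorts from one-hour lays at 25°C, because the two neuroblasts need different timing.
2. Heat one at stages 5–8 for NB1-1 and the other at stage 11 for NB6-4. Begin with 28 minutes at 37°C, adjusting for well-separated clones.
3. Limit further switching at 14.5°C for 16–18 hours (early) or 20 hours (late). Boost fluorescence at 25°C for 5.5 or 2 hours respectively, then image at stages 16–17.
4. Compare clones with dye-labeled references before measuring distances. Cells born before the switch, typically including aCC and pCC in NB1-1, are left out, so a different color does not exclude kinship. Use single-cell DiI labeling if you need every sibling.
5. Record glial yield per cohort, since these windows have not been optimized for glia. If yield is poor, shift the shock toward the parent's delamination.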